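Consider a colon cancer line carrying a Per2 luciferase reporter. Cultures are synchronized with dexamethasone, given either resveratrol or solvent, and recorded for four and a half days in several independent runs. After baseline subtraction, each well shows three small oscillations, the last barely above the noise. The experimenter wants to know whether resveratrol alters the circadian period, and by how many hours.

A clock with period τ repeats any landmark, such as a peak, every τ hours. Changes in waveform displace occurrence i by some amount dᵢ, so we observe it at

tᵢ = t₀ + iτ + dᵢ.

Averaging the intervals between n occurrences cancels the intermediate terms:

estimated period = τ + (dₙ − d₁)/(n − 1).

With three occurrences, half the net displacement becomes error. Suppose treatment merely widens the last wave, advancing its rising crossing and delaying its falling crossing by 90 minutes each. Rising crossings then imply a period 45 minutes shorter, and falling crossings imply one 45 minutes longer. Replication shrinks random error but preserves shared displacement, so both can become significant. A cosine fit assumes a shape and can also be biased.

A real change in τ, however, enters every estimate equally. Hence we calculate periods from peaks, troughs, rising mean-crossings, falling mean-crossings and a damped cosine, all over one window. We test each separately, permuting labels within runs and applying Bonferroni correction. Shared signs support a direction, a lone effect is tentative, and opposing significant effects leave it unresolved. Because the displacements are unknown, confirmation needs more cycles or another reporter.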